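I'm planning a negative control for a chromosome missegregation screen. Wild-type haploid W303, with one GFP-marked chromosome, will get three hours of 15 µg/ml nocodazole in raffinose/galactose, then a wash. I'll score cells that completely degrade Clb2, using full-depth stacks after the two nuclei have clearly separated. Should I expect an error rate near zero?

Best answer: Overlapping sister dots are the familiar worry, but scoring after nuclear separation removes that ambiguity.

Your expectation assumes that once a disturbance ends, a safeguard holds until all the damage is mended. If its strength depends on how much damage remains, it can fail just short of the finish. That is probably what happens as kinetochores reattach and their inhibition of APC/C wanes. Your control will have real errors, which you might blame on the strain or the scoring.

Complete Clb2 loss doesn't select for a satisfied checkpoint. In these conditions, slippage accounts for roughly 60% of such cells even though the drug has been removed. Expect your marked chromosome to missegregate in several percent of divisions. Convert that frequency, p, with 1 − (1 − p)^16: if all sixteen behave alike and independently, 7.5% implies errors in about 70% of cells.

Use untreated cells for the near-zero control, and judge mutants against washed wild type. To measure slippage itself, film a companion Mad2-GFP Clb2-mCherry strain and score Mad2 foci at degradation onset.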